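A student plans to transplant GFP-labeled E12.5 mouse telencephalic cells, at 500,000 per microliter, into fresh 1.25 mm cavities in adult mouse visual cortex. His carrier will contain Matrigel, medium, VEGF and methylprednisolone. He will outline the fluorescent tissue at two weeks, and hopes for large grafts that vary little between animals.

1. Why not use a generous share of Matrigel for firmness?

Matrigel-to-medium ratios of 1:2 and 1:3 often leave gaps against the host and give less uniform sizes than 1:4.

2. Which ratio should he prepare first?

He should prepare 1:4, which also gives bigger grafts than 1:3 or 1:5.

3. Given that labs get differing results, how should he confirm his choice?

He should graft several mice each with 1:4 and his lab's mix, matching everything else, then score area, gaps and variability blind. He should choose 1:4 unless the lab's mix performs at least equally.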